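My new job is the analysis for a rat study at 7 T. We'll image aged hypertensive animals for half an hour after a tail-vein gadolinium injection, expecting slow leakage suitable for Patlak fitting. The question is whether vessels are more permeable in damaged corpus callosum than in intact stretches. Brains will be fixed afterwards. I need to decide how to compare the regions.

What bothers me is that the disease could remodel the very structure through which I'm measuring transport. Flow across a membrane scales with its extent, so gaining or losing membrane can imitate a change in tightness, or offset one.

For these rats the membrane is the vessel wall, and the fitted slope is about permeability times its area. If damaged callosum loses capillaries, I'd underestimate the defect. If it gains them, I could report a defect that isn't there. Human lesions can have fewer, wider vessels, though labs don't agree on whether their plasma volume goes up or down. In rats this is only a suspicion, and I need to test it.

I'll fit region-averaged curves and record both the slope and plasma volume (vp), then see how each shifts with damage. My report will contain vp and two sets of regional contrasts with confidence intervals, one adjusted for vp and one not, both treating regions as repeated measures within a rat.

I mustn't take a null adjusted result as evidence of a sound barrier, since widening raises the plasma held per unit of wall. I'll request vessel staining in the fixed brains, and measure length density and diameter, which should show whether surface really differs.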